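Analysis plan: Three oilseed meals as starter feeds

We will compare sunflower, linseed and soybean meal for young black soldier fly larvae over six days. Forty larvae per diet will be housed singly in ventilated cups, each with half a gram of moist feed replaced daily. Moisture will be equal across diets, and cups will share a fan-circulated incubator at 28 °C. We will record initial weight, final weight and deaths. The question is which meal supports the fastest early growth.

A quick ranking of final weights would overlook differences in starting size and any larvae that died, so the analysis will account for both.

In bulk rearing, it could also confuse feed quality with heat. Kilograms of wet substrate retain warmth from microbes and crowded larvae, and diets may peak days apart before finishing at the same temperature. Such work needs core readings throughout. Here, each cup contains one larva and half a gram of feed in a fan-circulated incubator. So little material sheds heat too quickly to develop a hot core. The incubator temperature can stand for the rearing temperature, and the standard analysis applies.

1. Assign larvae to diets and cups to shelf positions at random. The cup is the experimental unit.

2. Clean, blot and weigh every larva in the same way at both ends of the experiment, with diet labels concealed from the person weighing.

3. Calculate each survivor's growth in percent per day as 100 × ln(final weight / initial weight) / 6.

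4. Plot individual values by meal and fit a one-way analysis of variance. Inspect the residuals, and use Welch's version if the spreads are clearly unequal.

5. Estimate all three pairwise differences with 95% confidence intervals, using Tukey's procedure, or Games-Howell for unequal variances.

6. Report deaths out of forty for each meal and compare them with Fisher's exact test. State that the growth estimates describe survivors.

7. As a check on starting size, model log final weight on diet and log initial weight, and report whether the ranking changes.

Clear differences will be attributed to the meals as fed at 28 °C, without core probes or a cooled comparison. The conclusion will cover early growth in small portions, and will make no claim about yield in production crates.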